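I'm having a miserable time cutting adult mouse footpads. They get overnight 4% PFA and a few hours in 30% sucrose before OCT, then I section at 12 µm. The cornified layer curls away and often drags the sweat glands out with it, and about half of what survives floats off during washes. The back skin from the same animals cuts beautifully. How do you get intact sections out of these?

My best bet is that the hard cornified layer is tearing away from soft, underinfiltrated dermis. A few hours of sucrose can do for back skin, but pads need longer. Dissect them off the bone and tendon, leaving the fat beneath to protect the coils, and trim one side to expose the glands. Fix for 2 to 4 hours at 4°C, then give them 15% sucrose for a few hours, 30% for one or two nights, and 1:1 sucrose and OCT for two hours. Blot, leave in pure OCT for 30 minutes, and freeze in isopentane on dry ice.

Next comes orientation. Turn the block so the blade enters the dermis first and meets the skin surface at about 45 degrees, which stops the keratin being pushed through the glands. Use a fresh blade, the anti-roll plate and a slow stroke at 16 to 20 µm. Start around -22°C, going colder if the fat smears and warmer if the section shatters.

The floating is partly a result of the curl, since keratin that never lies flat lets buffer underneath. Collect on Superfrost Plus Gold or chrome alum gelatin slides and dry for one to two hours at room temperature, or 30 minutes at 37°C. If your antigens allow, postfix for five minutes in 4% PFA. Wash with the slides flat, pipetting beside the tissue, and avoid the shaker.

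To see which change matters, recut an existing block with the new angle and blade, and inspect the sections before washing. If they still tear, infiltration is the likely problem, and you can thaw spare blocks and return the tissue to sucrose. If they look intact but lift later, work on adhesion.

Should they keep failing, tape transfer with CryoJane or Kawamoto film is the most dependable rescue. If you only need the glands, you can also shave off the cornified layer before embedding, or stain 60 to 100 µm sections free floating.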